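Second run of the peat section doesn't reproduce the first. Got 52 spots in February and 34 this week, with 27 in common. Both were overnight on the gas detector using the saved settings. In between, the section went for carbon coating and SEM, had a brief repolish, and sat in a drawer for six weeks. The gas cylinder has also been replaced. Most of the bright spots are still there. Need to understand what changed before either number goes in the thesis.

The repolish is the likeliest cause. Even a brief one can remove or pluck small grains and expose others, especially in soft peat, and alphas travel only tens of micrometres. That would explain losing 25 spots and gaining seven while most bright ones survived. Both counts may be valid for their respective surfaces. However, if the section was thicker than about 100 µm, some weak spots may have been false signals from charge buildup in surface air pockets, which polishing can also remove or open.

Next is lower sensitivity after the cylinder change, since air in the line or a slightly different mixture changes the gain at the same settings, and faint spots disappear first. Some turnover is also normal as spots near the threshold cross it by chance, though that should give roughly equal gains and losses. A normal carbon coat is too thin to absorb much, and six weeks matters only if you have short-lived nuclides or the peat took up moisture.

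Start with the data you have. Plot each spot's counts against time through both full runs. Long-lived particles are steady within counting noise, air pockets tend to rise for hours and then plateau, and dust or electronic discharges tend to fade. Reprocess both runs with identical live time, area and threshold, then compare net count rates for the brighter shared spots. A fairly uniform drop points to the detector, while ratios near one with a few large changes point to polishing. Inspect the 25 missing positions too. Counts just below threshold suggest sensitivity or chance, whereas a formerly strong, steady spot falling to background suggests a lost grain. Compare those positions under reflected light with your SEM images, looking for fresh pits. A rising February signal over a void in the SEM image strongly suggests an artifact.

Then run a reference source against its earlier value. If it reads low, check the cylinder's mixture, test for leaks and purge thoroughly. Once it reads normally, dry the section in a desiccator and run it twice without touching the surface. The difference between those runs measures your repeatability.

For the thesis, count only steady spots, list probable artifacts and spots too faint to judge separately, and give the section thickness. If the detector checks out, use February's screened count for the original surface and report this week's separately as the repolished surface, without averaging them. If sensitivity was low, replace this week's with the rerun. If the cause stays unclear, report both with the number of matches. For future sections, polish below 100 µm and finish all autoradiography before coating or repolishing.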